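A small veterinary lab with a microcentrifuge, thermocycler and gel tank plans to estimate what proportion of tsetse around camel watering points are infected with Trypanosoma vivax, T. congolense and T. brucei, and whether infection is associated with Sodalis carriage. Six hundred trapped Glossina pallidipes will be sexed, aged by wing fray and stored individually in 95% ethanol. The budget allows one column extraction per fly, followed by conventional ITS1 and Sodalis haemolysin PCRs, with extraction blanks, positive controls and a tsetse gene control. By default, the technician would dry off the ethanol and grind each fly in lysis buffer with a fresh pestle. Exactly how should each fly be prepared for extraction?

Let's start with where trypanosome DNA sits in a fly. T. vivax develops in the mouthparts, T. congolense in the midgut and then the mouthparts, and T. brucei in the midgut and then the salivary glands. Grinding the whole fly captures all of these, but we also capture its recent blood meals. Around watering points, those may well have come from infected camels, and ITS1 PCR will amplify parasites that are merely being digested. That includes T. evansi, which gives the same band as T. brucei.

Could we just exclude visibly fed flies? Trapped tsetse are mostly hungry, but parasite DNA can outlast visible blood, and none of our controls distinguishes it from infection. With one extraction, we have to separate it physically. Most meal residue lies in the abdomen, while the head and thorax retain the mouthparts, proventriculus and anterior salivary glands and ducts. Removing the abdomen loses infections confined to the abdominal midgut, so our estimate shifts towards mature or maturing infections.

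We also lose much of the Sodalis. It lives in haemolymph, muscle and salivary glands too, so we should still detect carriage, though adequate sensitivity in lightly colonized flies is an assumption. Eye pigments and residual ethanol worry us less, because drying and the column should remove them, and the tsetse control will expose serious inhibition. Fresh pestles and blanks address carryover during grinding.

On balance, whole flies carry the greater risk, that of counting infected meals as infected flies. We would blot each fly, cut off the abdomen at the waist with a fresh blade on a clean surface, and return it to its ethanol tube for any later testing. We would then dry and thoroughly grind the head and thorax, with the proboscis attached, in lysis buffer, and report both infection and Sodalis carriage as measured in those tissues.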